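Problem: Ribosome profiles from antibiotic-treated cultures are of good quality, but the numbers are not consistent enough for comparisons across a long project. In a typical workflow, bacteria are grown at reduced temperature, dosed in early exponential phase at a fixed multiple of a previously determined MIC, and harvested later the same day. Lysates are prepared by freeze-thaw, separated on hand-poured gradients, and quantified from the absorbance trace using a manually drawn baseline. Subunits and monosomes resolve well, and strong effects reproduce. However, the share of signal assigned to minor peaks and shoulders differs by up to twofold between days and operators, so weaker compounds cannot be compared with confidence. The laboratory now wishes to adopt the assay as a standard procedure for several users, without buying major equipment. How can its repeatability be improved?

Standardize the quantification first, because a small shift in a manual baseline can double a minor peak while barely changing a large one. To confirm the source, have each operator analyse the same traces blind, then run aliquots of one lysate on different days, and finally compare independent cultures. The stage at which the scatter jumps deserves the most effort.

The fixes, in likely order of benefit, are as follows.

1. Use one analysis script. Subtract a blank gradient, align on the subunit and 70S peaks, and integrate fixed windows as fractions of total ribosomal area. Report unresolved shoulders as a window relative to the parent peak, since fitting them separately is often unstable.

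2. Make gradients identically. Use shared sucrose stocks checked by refractometer, fixed layer volumes, and a fixed diffusion time and temperature. Freezing layered gradients in batches and thawing overnight at 4°C works well. Keep the A260 load, sample volume and spin constant.

3. Control the effective dose. An MIC is only good to about twofold, so determine a concentration giving, for example, 50% growth inhibition at the assay temperature. Use single-use drug aliquots, dose at a fixed OD, harvest after a fixed number of control doublings, and record the inhibition achieved.

4. Fix harvest and lysis. Specify chilling time, freeze-thaw cycles and buffer volume per unit of biomass, and keep magnesium constant because it shifts the balance between subunits and 70S.

Freeze a large batch of reference lysate with a modest shoulder in single-use aliquots at −80°C, and include one in every spin alongside that day's vehicle control. About ten runs will establish provisional acceptance limits, which also serve to qualify new users. Compare compounds against their same-day controls across at least three independent days.

If weak effects still fall within the noise, spin longer to spread the subunit region, or rank the compounds by RT-qPCR of precursor rRNA.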